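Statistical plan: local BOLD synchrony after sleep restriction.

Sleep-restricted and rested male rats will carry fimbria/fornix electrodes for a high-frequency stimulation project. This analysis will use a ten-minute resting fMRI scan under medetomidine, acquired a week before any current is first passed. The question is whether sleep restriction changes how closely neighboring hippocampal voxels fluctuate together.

A result hastily restricted to one stimulation response type would discard good animals for nothing. Those types matter when medetomidine-sedated male rats actually receive high-frequency fimbria/fornix trains. The first hippocampal response is then brief or prolonged, and prolonged sessions have bigger late responses, so group composition can imitate an effect.

These resting scans contain no evoked response and precede all stimulation. We will therefore compute one synchrony value per rat, include every scan that meets routine quality standards, and compare the two group means.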